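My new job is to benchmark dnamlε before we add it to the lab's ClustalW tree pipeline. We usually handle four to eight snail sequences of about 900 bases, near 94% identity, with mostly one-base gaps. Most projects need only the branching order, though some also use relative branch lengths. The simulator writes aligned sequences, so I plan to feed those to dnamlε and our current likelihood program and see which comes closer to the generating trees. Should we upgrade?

The gaps in our working alignments are ClustalW's guesses, whereas the simulator knows where every gap belongs. My draft benchmark would test an input we never have.

That difference is enough to change the recommendation. At our identity, true alignments should give dnamlε a relative gain of up to about a fifth in correct trees over treating gaps as missing. ClustalW's errors eliminate that gain. Maybe they do it by pushing unrelated bases together, or maybe by imprinting the guide tree, but I need the same benchmark either way.

1. I'll simulate 500 families of 900 bases, matching our divergence, gap lengths and usual tree shapes. Any projects with two long non-sister branches get a separate batch, since at greater divergence that shape can put dnamlε far behind.
2. I'll take out all the gaps and realign with our production ClustalW settings. Only these realignments will count toward the decision.
3. I'll analyze each with dnamlε and with gaps as missing, keeping the substitution settings the same.
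4. I'll score each result against its generating tree twice, once for correct branching order and once by normalized branch score distance, which includes relative lengths.
5. For each score, I'll take the difference between methods within each family and calculate the mean, plus or minus twice the standard deviation divided by √500. A win requires that whole interval to favor dnamlε.

I expect a tie or slight loss on branching order, and around a tenth less error on the combined score. That second benefit depends on our gaps staying short, so loci with mostly three-base gaps or a tail of longer ones won't qualify.

I'll put realignment into the script first. Gaps as missing stays our default for branching order, and I'll add dnamlε for the branch-length projects once it passes step 5.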